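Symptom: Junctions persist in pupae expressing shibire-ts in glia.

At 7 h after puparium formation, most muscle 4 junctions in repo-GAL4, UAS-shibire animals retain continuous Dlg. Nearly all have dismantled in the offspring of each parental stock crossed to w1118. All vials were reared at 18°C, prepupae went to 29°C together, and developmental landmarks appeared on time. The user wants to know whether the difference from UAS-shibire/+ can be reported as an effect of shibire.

Diagnosis: The ordinary interpretation holds. A comparison with UAS-only animals misleads when the driver stock arrests dismantling on its own, as some repo-GAL4 stocks can at half or more of junctions. Here, both parents were also crossed to w1118, so driver-only animals went through the same temperature shift. Their junctions came apart normally. There is no appreciable driver background to explain the phenotype.

Action: Proceed with the planned comparison. Subtract the control proportion arrested from the experimental proportion. With both controls near zero, the choice between them makes little difference. Give a confidence interval that accounts for junctions being grouped within pupae, and show all three genotypes in the figure. If HRP was scored, present that result separately from Dlg. Do not deduct a baseline borrowed from another laboratory, and do not spend generations backcrossing this stock.

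Reporting: State that expressing shibire-ts in glia impairs postsynaptic dismantling at the restrictive temperature. The normal landmarks argue against a general delay. Whether glia engulf the junction remains a separate question.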